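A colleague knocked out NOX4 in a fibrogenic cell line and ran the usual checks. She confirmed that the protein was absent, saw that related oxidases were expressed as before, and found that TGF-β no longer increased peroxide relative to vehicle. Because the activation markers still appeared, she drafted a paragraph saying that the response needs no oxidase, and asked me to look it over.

Her paragraph may dismiss a dependence that is almost complete. Such knockouts can lose the stimulated increase while resting peroxide runs higher, fed by NOX1, whose expression holds steady as the common subunit p22phox goes up. She should first set the genotypes side by side as H₂O₂ per milligram of protein per hour, with and without stimulus. She should then blot p22phox and other partners, and apply NOX1 siRNA to the knockout. If peroxide and markers both fall, her conclusion fails. Laboratories disagree about this compensation, so she must check her own line.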